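When does an unchanged number conceal a change? Fly cells take up fluorescent dextran and start expelling it within minutes. The drug Latrunculin A slows both movements, so after a long labelling period, treated cells glow like controls despite a large defect in uptake.

Or consider tick larvae on a rodent given a tick-killing drug. The number attached can hold steady while some finish feeding and fall off, because newly visible larvae replace them. You have to collect the fallen ones. In both cases, counting what is present conceals the traffic.

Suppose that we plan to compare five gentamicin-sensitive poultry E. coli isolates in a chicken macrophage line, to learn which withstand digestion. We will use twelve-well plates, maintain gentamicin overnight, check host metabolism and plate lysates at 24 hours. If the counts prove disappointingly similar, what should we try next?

Like the fly cell or the rodent's skin, a macrophage is somewhere that things can leave. Our fallen ticks are bacteria that exit alive, except that gentamicin kills them before we can collect them. A hardy isolate that often leaves could therefore tie with one that is being digested. Exit varies among isolates in human macrophage cultures, even with normal bulk viability, so we should suspect it here.

Next, then, wash twice, give two hours in antibiotic-free medium, and plate supernatant and lysate from each well. Report the released share beside retention. Growth outside would inflate that share, and turbidity can miss its beginning, so watch each isolate in the assay medium under a microscope. If it divides within two hours, collect sooner.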